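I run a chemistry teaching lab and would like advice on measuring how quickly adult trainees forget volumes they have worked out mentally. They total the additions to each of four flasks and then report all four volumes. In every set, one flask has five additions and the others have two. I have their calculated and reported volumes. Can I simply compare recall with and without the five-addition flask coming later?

That comparison could understate forgetting, because only easy totals ever wait through your long calculation. Children recall multi-step answers worse even though computing them adds no holding time. Whether adults do is uncertain, so measure that cost in your trainees.

Assign each flask's length independently, allowing different numbers of long calculations per set. Score against each trainee's calculated volume. Fit a logistic model with trainee, categorical position, session, own calculation length and number of later long calculations. The last term estimates forgetting, while the own-length term estimates the cost that could have hidden it.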